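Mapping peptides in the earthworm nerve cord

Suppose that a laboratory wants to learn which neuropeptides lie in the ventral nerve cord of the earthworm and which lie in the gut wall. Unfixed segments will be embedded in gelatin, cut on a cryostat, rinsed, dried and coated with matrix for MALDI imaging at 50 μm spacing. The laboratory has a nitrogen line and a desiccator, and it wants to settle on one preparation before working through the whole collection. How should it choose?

A rinsed section does not always keep its shape as it dries. Unfixed planarian sections crack after rinsing, whether they are dried under nitrogen or in a desiccator, and supercritical CO₂ drying minimizes the damage. That benefit has been judged only by eye, in 20 μm sections of gelatin-embedded *Schmidtea mediterranea* on silicon. Earthworm tissue may behave differently, so the choice should rest on a small pilot.

Begin by cutting adjacent sections from a few worms, using the thickness and support intended for the main work. Rinse them all alike. The planarian rinse, a reasonable starting point, is 10 s in ice-cold 150 mM ammonium acetate followed immediately by 30 s in 100% isopropanol.

Give half of the sections a longer isopropanol soak, and dry both halves conventionally. The soak is worth including because the supercritical procedure may owe its effect to tissue stiffening in solvent, although avoiding the capillary forces of evaporation is also a plausible explanation. Photograph every section before and after drying, then apply matrix and acquire images. If either treatment leaves the nerve cord and gut wall intact and gives good peptide images, the pilot is finished.

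If both treatments crack the tissue, borrow time on a supercritical dryer. Submerge freshly rinsed sections in 10 ml of 100% isopropanol in its chamber. Fill slowly with bone-dry liquid CO₂ for 90 s, then at the regular rate for 30 s. Purge the isopropanol with liquid CO₂ for 4 min. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi, vent fully and apply matrix.

Compare the ion images as well as the photographs, since an intact section could still have lost or displaced peptides. Adopt supercritical drying only if the conventional treatments crack the tissue and it reduces that cracking without sacrificing peptide signal or localization.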